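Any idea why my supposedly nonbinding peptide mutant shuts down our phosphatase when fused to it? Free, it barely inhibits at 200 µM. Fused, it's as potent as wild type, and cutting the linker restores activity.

Your mutant is probably a weak binder rescued by tethering. A short linker can hold a peptide at an effective concentration of several millimolar, far above what you tested. For example, a peptide with a Ki of 2 mM inhibits by at most 9% at 200 µM, but occupies the site about 83% of the time at an effective concentration of 10 mM. Wild type could bind much more tightly and both fusions would still look off. Recovery after cleavage fits this and argues against permanent misfolding.

There are two other possibilities worth considering:

- The linker or junction may supply the inhibitory contacts, especially if acidic residues can mimic a phosphorylated substrate. If so, a fusion carrying an unrelated peptide will stay inhibited, and changing the linker should fix it.
- The peptide may inhibit a neighboring molecule in a dimer. Look for earlier elution on size exclusion and rising specific activity on dilution. If you see either, assay at lower concentration or change the linker length.

The quickest test is to titrate free mutant into the unfused phosphatase, up to 2 to 5 mM if solubility allows. Keep substrate at or below Km and run a scrambled peptide alongside. Neutralize the stocks first, since residual TFA can mimic inhibition at these concentrations. Also reassay both fusions with enough enzyme to measure their residual rates, because 1% and 10% activity can both look dead despite a tenfold difference. Check them on a gel, as slight clipping could account for that activity.

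For the next constructs, I'd make a linker-only fusion and a scrambled one with the same linker and the anchor residues out of register. Scrambling keeps the composition while breaking up the contacts that a point mutant retains. If both match the unfused enzyme under your assay conditions, residual binding is your explanation and the scramble becomes your negative control. If the scramble inhibits but the linker doesn't, try another scramble or replace two or three anchor residues together. If you need to keep the present mutation, try a linker two or three times longer to lower the effective concentration. Meanwhile, the cleaved fusion is a good reference for full activity.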